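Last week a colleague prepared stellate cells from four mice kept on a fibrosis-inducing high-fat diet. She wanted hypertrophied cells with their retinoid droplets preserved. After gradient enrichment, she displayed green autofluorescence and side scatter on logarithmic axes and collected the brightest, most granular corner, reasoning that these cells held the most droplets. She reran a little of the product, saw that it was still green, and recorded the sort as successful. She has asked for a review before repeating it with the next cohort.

The gate should change before she repeats this. Green cells with the highest side scatter mostly leave the sorter opaque and without distinct droplets. Their whole cytoplasm fluoresces, so rerunning them cannot reveal the problem. They look damaged, although it is unproven that they are dead or that sorting is the cause.

She should switch side scatter to a linear axis, which spreads out the medium and high bands, and use the 561 nm laser for scatter if available. The green floor belongs above healthy-liver cells and the dim events. She should then sort a little of each band and classify 100–200 cells apiece as intact, opaque or non-fluorescent, using phase contrast and green fluorescence. Only cells with fluorescence confined to separate droplets count as intact.

The production gate should take the medium band, with its ceiling where opaque cells become dominant. Even then, only about half will be intact, so she should budget two to three times her target before handling losses. Preparations vary widely, so each product needs a look under the microscope.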